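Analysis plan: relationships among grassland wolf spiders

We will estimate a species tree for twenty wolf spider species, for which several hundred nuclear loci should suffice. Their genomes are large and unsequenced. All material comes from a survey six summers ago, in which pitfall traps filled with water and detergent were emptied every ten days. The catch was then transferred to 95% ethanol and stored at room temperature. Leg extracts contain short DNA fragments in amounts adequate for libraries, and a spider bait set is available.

RNA can survive for years in spiders kept in 95% ethanol, probably because dehydration slows its breakdown. For animals preserved fresh, going straight to DNA can therefore forfeit thousands of genes that transcriptome sequencing would recover. Our animals, however, lay dead in warm water for up to ten days before reaching ethanol. RNA decays quickly under those conditions, and later dehydration cannot restore it. We will therefore use standard target capture, which tolerates short DNA fragments. We will enrich the libraries with the existing baits, assemble and align the loci, and infer the tree.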